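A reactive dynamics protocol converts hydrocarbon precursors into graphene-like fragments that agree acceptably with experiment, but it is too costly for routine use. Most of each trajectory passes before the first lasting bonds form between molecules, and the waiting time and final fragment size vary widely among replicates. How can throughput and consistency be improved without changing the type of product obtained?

I would stop paying for the induction period in every replicate. The long, variable wait suggests rare initiation, probably radical formation, followed by fast growth. Run ten to twenty independent starts, save each when the first intermolecular bonds have survived several picoseconds, and branch three to five continuations with fresh velocities under the original conditions. This reusable library preserves your chemistry, although branches sharing a parent are correlated, so calculate errors across parents.

If you need many different precursors, accelerate initiation itself. The simplest way is to run 300 to 500 K hotter until lasting bonds appear, then return automatically to the validated temperature. Switching on that event rather than at a fixed time starts growth from comparable states. Back off if you see more small fragments or ring opening.

If heating changes the products, try collective variable hyperdynamics on bond breaking, which works at the original temperature but takes more setup. Seeding a few percent of radicals by removing hydrogens is cheaper, and suitable if existing trajectories show hydrogen loss just before coupling, but it shifts the hydrogen balance. Raising the density helps most when radicals are already present and rarely meet, at the risk of more cross-linked products. Looking at the few picoseconds before first coupling will tell you which case you have.

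If hydrogen loss is limiting, you can also weaken C-H bonds slightly. The window is narrow, because without enough hydrogen capping the edges, carbon tends to curl into cages or tubes. For REBO-II inside a nanotube at 3000 K, raise the attractive C-H exponent from 1.4344 to about 1.54 Å⁻¹, giving a 3.8 eV bond. This may not transfer to your system, so scan in steps of 0.01, checking hexagon count, planarity and retained hydrogen.

For consistency, stop runs at the same conversion or the same time after onset. First replot your existing data against time since onset, because much of the size spread may simply reflect unequal growth time. Some scatter is intrinsic, since one late merger can double the largest fragment, so report distributions pooled over replicates.

Validate one change at a time with about ten runs against the original protocol, comparing ring sizes, sp² fraction, hydrogen-to-carbon ratio and planarity at matched conversion. Keep whichever gives the most acceptable products per core-hour, and use the unmodified runs for any claims about kinetics.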